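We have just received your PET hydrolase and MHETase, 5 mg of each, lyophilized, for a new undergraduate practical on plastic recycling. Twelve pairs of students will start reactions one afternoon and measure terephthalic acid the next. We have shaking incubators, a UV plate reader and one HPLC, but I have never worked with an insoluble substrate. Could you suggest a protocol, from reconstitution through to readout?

Use amorphous PET film, about 0.25 mm thick, punched into 6 mm discs, since bottle plastic digests too slowly. Wash the discs in ethanol, then water. Surface area sets the rate, so keep them identical and submerged.

Spin down each vial and, unless its datasheet says otherwise, dissolve gently to 1 mg/mL in cold 50 mM phosphate, 100 mM NaCl, pH 7.5. Freeze single-use aliquots at −80 °C.

Give each pair four tubes, each containing one disc in 1 mL of 100 mM phosphate, pH 8. These receive no enzyme, hydrolase, MHETase or both, at 10 µg per enzyme. Shake overnight at 200 rpm and 30 °C for Ideonella PETase. For a thermostable hydrolase such as LCC, use 60 °C, then cool to 30 °C and add the MHETase for an hour on day two.

Stop samples with an equal volume of methanol and centrifuge. Read several dilutions at 240 nm in UV-transparent plates against 10 to 150 µM disodium terephthalate, which dissolves much more easily than the acid.

Absorbance also counts the intermediate MHET, so use HPLC to measure terephthalic acid itself (C18, 20% acetonitrile, 0.1% formic acid, 240 nm). Run one set during class and the rest overnight. Adding MHETase should shrink the MHET peak.

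Rehearse a week ahead, and if the signal is weak, use three discs per tube. MHETase can slow early PET digestion, so both enzymes together overnight may give purer terephthalic acid but less total product than the hydrolase alone. Not every enzyme pair does this, so check by HPLC in rehearsal, and if yours does, add the MHETase for an hour on day two instead.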